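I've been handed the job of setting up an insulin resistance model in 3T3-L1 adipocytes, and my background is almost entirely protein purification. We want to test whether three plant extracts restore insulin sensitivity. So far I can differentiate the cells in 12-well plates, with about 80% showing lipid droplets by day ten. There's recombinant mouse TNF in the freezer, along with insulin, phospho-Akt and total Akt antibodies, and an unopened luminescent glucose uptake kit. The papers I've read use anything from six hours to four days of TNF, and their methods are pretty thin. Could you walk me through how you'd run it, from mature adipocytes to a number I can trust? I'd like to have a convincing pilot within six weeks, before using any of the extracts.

I'd use 24 hours of TNF, with insulin-stimulated glucose uptake as your main number. Longer exposure gives stronger resistance but risks dedifferentiation.

Differentiate low-passage cells directly in collagen-coated 96-well plates, keeping 12-wells for blots. Use them around day ten, after at least two days without insulin. Compare vehicle with 2, 10 and 20 ng/mL TNF, each with and without insulin, in four wells. Pipette gently, since adipocytes lift easily.

Serum-starve for the last three hours, keeping TNF present. Wash into glucose-free buffer, add 10 nM insulin for 30 minutes, then 1 mM 2-deoxyglucose for ten, and follow the kit. Keep TNF in that buffer for the treated wells, since any resistance that needs ongoing signaling could fade after washout. Whether that matters here is uncertain, so compare with washed-out wells once. Include cytochalasin B wells for background. For blots, lyse with phosphatase inhibitors after ten minutes of insulin, avoid the fat layer, and measure phospho-Akt over total.

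Report insulin-stimulated minus basal uptake, because TNF can raise basal uptake and distort fold changes. Aim for at least threefold stimulation in controls and a 30 to 50% loss with TNF, with viability intact. If the loss is small, try 2 to 5 ng/mL for four days, replaced daily.

Spend three weeks choosing conditions, starting new plates weekly, then confirm in three independent differentiations. Include 1 µM rosiglitazone alongside TNF to show that rescue is detectable. Later, check the extracts for luciferase interference.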